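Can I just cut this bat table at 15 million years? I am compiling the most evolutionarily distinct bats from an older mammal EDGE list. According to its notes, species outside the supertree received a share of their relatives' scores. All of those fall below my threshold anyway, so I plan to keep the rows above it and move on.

Don't discard them yet. Sharing tends to leave scores a third to a half too low, while the tree-derived ones may be fine. An imputed 10 could therefore belong above 15. Other filling rules, such as family means, err upward.

Ideally, add the absent bats within their genera across many dated trees, recompute fair-proportion distinctiveness and apply your threshold to the medians. Otherwise, admit any bat that split from its closest living relative over 15 million years ago, and mark undecidable cases unresolved. Labs disagree about these biases, so verify the direction by recalculating a well-sampled bat family.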